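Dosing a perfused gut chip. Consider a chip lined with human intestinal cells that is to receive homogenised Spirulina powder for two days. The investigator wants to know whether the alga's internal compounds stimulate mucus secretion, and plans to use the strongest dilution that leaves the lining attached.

Dilution alone can set an unnecessarily low ceiling. Pig IPEC-J2 cultures, exposed for at most eight hours, withstand roughly ten to a thousand times more Spirulina extract if the powder is washed before homogenisation. Should chips behave similarly, useful doses would be missed. Wash half the suspension twice in isotonic medium, restore its volume and extract both halves identically. Compare dilutions, saved washes and plain medium for the full two days. Adopt washing if the advantage survives matching for protein and the desired activity remains, then dose at half the limit.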